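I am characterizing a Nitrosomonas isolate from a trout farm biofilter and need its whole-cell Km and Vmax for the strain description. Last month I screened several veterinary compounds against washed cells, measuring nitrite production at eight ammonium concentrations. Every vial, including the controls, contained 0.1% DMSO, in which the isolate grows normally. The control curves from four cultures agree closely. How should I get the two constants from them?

The usual approach is to fit v = Vmax × S/(Km + S) to the controls, but those cells may already be inhibited. At 0.1%, DMSO can lower both apparent constants by roughly 10% to a third while leaving growth intact. Nitrosospira multiformis appears more sensitive than Nitrosomonas europaea. Evidence is mixed and limited to those two bacteria, so check your isolate.

1. Divide each of four independent washed cultures between plain medium and 0.1% DMSO.
2. Run ammonium curves to saturation side by side, at identical pH and temperature.
3. Fit each curve, then calculate each culture's DMSO-to-plain ratio for Km and for Vmax.
4. Take natural logs of the ratios, calculate mean ± 3.18 × SD/√4 for each parameter, and exponentiate to get 95% intervals.

Put the solvent-free means and confidence intervals in your strain description, stating whether Km means total ammonium or free ammonia. Last month's controls are reusable only if both ratio intervals fall within a tolerance you set beforehand. Until then, label them solvent-specific and possibly low.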